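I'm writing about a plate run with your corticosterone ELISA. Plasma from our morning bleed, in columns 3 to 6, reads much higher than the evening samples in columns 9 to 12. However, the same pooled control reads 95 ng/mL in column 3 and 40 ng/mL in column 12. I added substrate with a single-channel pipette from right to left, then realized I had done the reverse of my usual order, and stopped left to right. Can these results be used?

Unfortunately, these results cannot support the morning versus evening comparison. The same control differs about 2.4-fold across the plate, in the same direction as your apparent effect.

The timing very likely explains it. Column 12 received substrate first and stop solution last, so it developed longest. In a competitive ELISA, more color means less calculated corticosterone, making the right side read falsely low relative to the left. Your raw absorbances should show the control darker in column 12. We would not apply a correction, because two control positions cannot define the drift reliably and the standards were affected too.

Please repeat the assay with retained plasma. Bring the reagents to room temperature, then add substrate and stop solution with a multichannel pipette in the same direction and at the same pace. If you only have a single-channel pipette, run fewer strips and time each addition. Intersperse morning and evening samples in duplicate, with the pooled control at the left, middle and right. Those controls should agree within about 10 to 15%.

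If plasma is limited, first run just standards and controls. Should the gradient persist, check for uneven washing or delays in adding sample and conjugate, and send us the raw readings and plate map. For reference, mice and rats on a normal light cycle usually peak around lights off, so expect higher evening values.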